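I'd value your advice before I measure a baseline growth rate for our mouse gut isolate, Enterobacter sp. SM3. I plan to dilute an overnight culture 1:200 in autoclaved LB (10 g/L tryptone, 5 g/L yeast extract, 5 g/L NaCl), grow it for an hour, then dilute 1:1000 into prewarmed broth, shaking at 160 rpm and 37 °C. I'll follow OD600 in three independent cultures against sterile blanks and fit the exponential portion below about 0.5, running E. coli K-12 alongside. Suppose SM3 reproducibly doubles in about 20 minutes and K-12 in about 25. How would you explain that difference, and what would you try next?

I'll start with the sizes involved. Doubling times of 20 and 25 minutes correspond to about 2.1 and 1.7 per hour, a 25% advantage. Could recovery from stationary phase produce that? An overnight culture near OD 4, diluted 200,000-fold with some growth in between, starts at roughly OD 0.00002–0.0001. It needs eight to ten doublings to reach 0.02, so lag and carried-over medium should be irrelevant by the time I can measure it.

Next I ask what runs out. At OD 0.5, roughly 0.2 g/L of dry cells might consume 4 mmol of oxygen per litre per hour, against a rough supply of 5–20 in a lightly filled shaken flask. LB's most readily used nutrients also begin to dwindle around OD 0.3. Either could bend the top of the curve, as could slight optical nonlinearity. But in the 80 minutes that SM3 takes to increase 16-fold, K-12 increases only about ninefold. A modest bend in the last readings cannot account for that gap, particularly when only the exponential portion is fitted.

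I would therefore read this as a real difference: SM3 grows faster than this K-12 strain in aerated LB at 37 °C, and both values are plausible. My leading explanation is more effective uptake and use of LB's peptides and amino acids, or greater allocation to protein synthesis. Common K-12 strains also carry laboratory defects, such as the rph mutation that limits pyrimidine synthesis in MG1655 and W3110, although these curves cannot identify a cause or establish an advantage in the gut. I would sample every ten minutes or so and confirm the slope over OD 0.02–0.2. Then I would compare both strains in defined glucose medium, adding amino acids and uracil separately to see what closes the gap, and include a mouse gut E. coli isolate to see whether K-12 is simply a slow comparator.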